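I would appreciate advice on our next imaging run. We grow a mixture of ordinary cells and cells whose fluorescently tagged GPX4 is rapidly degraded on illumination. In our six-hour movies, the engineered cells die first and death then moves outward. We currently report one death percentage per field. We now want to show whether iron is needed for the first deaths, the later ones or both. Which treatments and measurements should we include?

Use 2,2′-bipyridyl for the first deaths, because it readily enters cells. The familiar chelator, deferoxamine, stays largely outside and can stop the outward movement without saving the engineered cells, even when given hours early.

Set up 100 µM bipyridyl, diluted 1:1000 from a 100 mM DMSO stock, alongside 0.1% DMSO. Begin perhaps 30–60 minutes before illumination and continue through the movie. Add a 100 µM deferoxamine arm to probe extracellular iron in spread. As bipyridyl is not specific to iron, also pretreat an arm with 3–5 µM ferrostatin-1.

Replace your single percentage with two death curves, assigning cells before light removes their tag, and compare each population's area under the curve between treatments. Survival of engineered cells under bipyridyl supports an iron requirement whatever deferoxamine does.

Confirm that unlit cells tolerate bipyridyl for the whole exposure, that chelation leaves GPX4 degradation intact, and that light spares cells with a degron-free construct. Support for this pattern is thin and inconsistent between groups, so check it against your own two chelator arms.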